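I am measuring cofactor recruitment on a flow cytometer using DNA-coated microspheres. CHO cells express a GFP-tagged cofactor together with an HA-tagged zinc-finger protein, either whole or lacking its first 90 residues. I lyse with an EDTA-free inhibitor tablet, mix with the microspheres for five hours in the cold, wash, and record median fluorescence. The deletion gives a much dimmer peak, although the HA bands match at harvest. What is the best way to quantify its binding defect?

A dim peak arises whenever little cofactor remains on each microsphere, whether because the bait binds it weakly or because little bait is left. Removing part of a protein can expose it to selective degradation during hours in lysate. Cooling may not stop this, and inhibitor tablets are poor at blocking the proteasome. Your harvest blot precedes that interval, so establish survival before assigning a defect.

1. Make new lysates containing both the tablet and freshly added MG-132 at 20 µg/mL, a 500-fold dilution of 10 mg/mL stock in DMSO. This is the most important change. Treat controls alike, and maintain the dose in every buffer used for dilution or binding.

2. Prepare a small matched set with DMSO only. From both sets, remove unwashed suspension, microspheres and all, when mixing begins and when it ends. Blot for HA and GFP.

3. Work out survival as the final band intensity divided by the initial intensity. You want values near one for both baits and the cofactor. Lower values call for shorter mixing or different inhibitors, because normalizing fluorescence cannot compensate for a largely destroyed bait.

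4. Coat the microspheres with a site that supports the complex. The arrangement of a DNA site can affect cofactor recruitment even when the factor itself binds well.

5. Measure input GFP in every lysate, as one construct may lower the cofactor's level. Divide median bead fluorescence by that input, then subtract the equivalent ratio for cofactor-only lysate. With very unequal inputs, make the cofactor in separate cells and dispense the same amount into each tube.

6. Stain a portion of the microspheres for HA, and compare corrected values at similar bait loading.

The apparent defect may persist, vanish or reverse. Evidence for MG-132 here is slim and comes from shortened Oct4, with no minimum dose established, so rely on your DMSO comparison. The drug cannot undo losses inside cells, and because it also blocks calpains and some cathepsins, a rescue will not identify the protease.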